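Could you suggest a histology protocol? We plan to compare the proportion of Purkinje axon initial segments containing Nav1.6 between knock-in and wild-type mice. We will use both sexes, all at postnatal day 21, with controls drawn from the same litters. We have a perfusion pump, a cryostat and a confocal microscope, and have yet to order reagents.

Age differences would be most people's first worry, but same-day littermates take care of that. Think instead about what an unlabelled structure means. Any label needs an accessible site, so obstruction can pass for scarcity. The membrane protein mouse TMC1 can reach the cell surface yet barely take up a surface label, probably because its reactive lysines are tucked away.

In your tissue, paraformaldehyde crosslinks would probably do the concealing. Together with weak staining, this can undercount one genotype more, suggesting that your knock-in displaces Nav1.6.

An apparent deficit of that sort can go away with glyoxal and a better antibody, and shouldn't even be called a reduction without restaining. Start with glyoxal, then. Flush with PBS, perfuse with 3% glyoxal, 0.75% acetic acid and 20% ethanol (pH 5.0), and postfix overnight. Titrate candidate antibodies on wild types, aiming for nearly all segments positive. Order anti-Kv1.2 too, since ankyrin-G lights up too much of the granule layer. It reveals the pinceau enclosing each Purkinje segment. Provided both groups have pinceaux, score Nav1.6 within them, mouse by mouse.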